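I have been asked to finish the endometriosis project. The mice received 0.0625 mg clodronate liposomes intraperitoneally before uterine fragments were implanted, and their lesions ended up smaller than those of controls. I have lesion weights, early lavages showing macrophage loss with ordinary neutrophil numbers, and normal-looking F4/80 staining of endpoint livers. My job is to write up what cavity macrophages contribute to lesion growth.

I cannot credit the cavity alone yet. This dose limits neutrophilia, but it still reaches the circulation and removes most Kupffer cells within a day. Omental macrophages may be partly lost too. Those reassuring livers could be full of monocyte-derived replacements, which also stain for F4/80.

I need treated and control tissues at 24 hours, plus later Kupffer totals gated without TIM4. Normal totals with a smaller TIM4-positive share would indicate replacement. Unless returning purified cavity macrophages restores lesion growth, I will write that depletion across several tissues reduced it.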